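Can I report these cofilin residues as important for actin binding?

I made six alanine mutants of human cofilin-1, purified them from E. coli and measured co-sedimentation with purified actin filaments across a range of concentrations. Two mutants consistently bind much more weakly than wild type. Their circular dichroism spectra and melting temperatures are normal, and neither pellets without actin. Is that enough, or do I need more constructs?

Yes, that is enough. Extra constructs are needed when mutants are expressed in cells that can phosphorylate an inhibitory site, such as cofilin's S3. A substitution could then weaken binding by raising that phosphorylation, so you would measure it and repeat each mutation on an S3A background. Your cofilin comes from E. coli, which lacks the kinases that target S3, and your assay uses purified components. Compare the binding curves with wild type as usual. Given your folding controls, report both residues as important for binding and as plausible contacts.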